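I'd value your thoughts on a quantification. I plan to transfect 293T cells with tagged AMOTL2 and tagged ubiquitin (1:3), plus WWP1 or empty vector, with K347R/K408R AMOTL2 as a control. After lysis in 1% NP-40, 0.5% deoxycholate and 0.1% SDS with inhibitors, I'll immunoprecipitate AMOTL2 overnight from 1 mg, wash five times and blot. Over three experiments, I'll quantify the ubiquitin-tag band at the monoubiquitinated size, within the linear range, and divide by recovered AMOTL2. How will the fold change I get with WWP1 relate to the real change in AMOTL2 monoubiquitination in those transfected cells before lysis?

Your ratio measures tagged monoubiquitin per recovered AMOTL2, so differences in expression and pulldown yield largely divide out. What matters is whether anything else affects the WWP1 and vector samples unequally.

One possibility is that excess WWP1 ubiquitinates bystanders, including itself, that come down with AMOTL2. Your buffer is not fully denaturing, so some partners could survive. To distort the number, though, one would have to withstand three detergents and five washes and contribute substantially at exactly the monoubiquitinated size. Your K347R/K408R control tests this, since a passenger should generally still accompany the mutant, whereas ubiquitin on those lysines will disappear. WWP1 could also act through another ligase, but that would still be a real change in AMOTL2 monoubiquitination. It would only limit a claim of direct transfer, which needs purified components.

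The other concern is change after lysis. Further ubiquitination should be negligible in cold, dilute detergent lysate without added ATP. Deubiquitinases can remain active overnight, so make sure your inhibitors include one against them, such as fresh N-ethylmaleimide at about 10 to 20 mM. Even then there may be some loss, but the same conjugate handled identically should lose a similar fraction in both samples, which cancels in the fold change. A serious bias would need WWP1 to alter that fraction substantially, and there is little reason to expect this.

Your fold change should therefore be a fair, semi-quantitative estimate of the real change in those cells, with no correction needed, provided the vector band is measurable above background and the band largely disappears with the mutant. Report it as the relative increase in tagged monoubiquitination per AMOTL2 upon WWP1 overexpression. It will not give the absolute fraction of AMOTL2 modified or the size of the effect at endogenous expression levels.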